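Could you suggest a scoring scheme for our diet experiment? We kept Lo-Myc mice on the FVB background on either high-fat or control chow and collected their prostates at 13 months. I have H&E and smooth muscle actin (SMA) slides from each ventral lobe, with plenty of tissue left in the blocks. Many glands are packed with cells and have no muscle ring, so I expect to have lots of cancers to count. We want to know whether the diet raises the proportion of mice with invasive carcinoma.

Get a basal cell stain, either keratin 5 or p63, before you call any of those glands cancer. In MYC-driven prostate, cribriform prostatic intraepithelial neoplasia (PIN) often loses nearly all its muscle while it still has basal cells and is still pre-invasive. Counting missing rings would inflate your carcinoma incidence.

Cut adjacent sections for H&E, SMA and the basal marker, and check that benign glands show basal staining. Luminal keratins won't help, since PIN and carcinoma both express them. Find the suspect borders on SMA, search those borders for flattened basal cells, and assign a category:

1. PIN has atypical but polarized columnar cells, open lumens and a largely intact basal layer.
2. Cribriform PIN has unpolarized layers bridging the lumen, some basal cells and no stromal entry, however little SMA remains.
3. Apparent microinvasion has small buds or nests entering stroma through SMA gaps. Note whether basal cells persist.
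4. Unequivocal carcinoma infiltrates stroma or fat and has no basal cells at all. Confirm that on another level, because sparse cells are easily missed.

Report categories 3 and 4 separately for each diet.

Look hardest around cribriform glands, where microinvasion arises. Its nuclei are less atypical than those of PIN, so don't insist on striking nucleoli. Don't require Nkx3.1 loss or stronger MYC either, and treat nearby lymphocytes as support only.

In your line, expect ventral PIN by four weeks, occasional cribriform lesions from eight weeks and microinvasion at around a year. Buds are therefore plausible in your mice, but many may retain basal cells.

These criteria are descriptive, with no established error rates or size cutoffs. Score a pilot set with and without the basal stain to estimate your overcalling, then fix your counting rules before reading the cohort.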